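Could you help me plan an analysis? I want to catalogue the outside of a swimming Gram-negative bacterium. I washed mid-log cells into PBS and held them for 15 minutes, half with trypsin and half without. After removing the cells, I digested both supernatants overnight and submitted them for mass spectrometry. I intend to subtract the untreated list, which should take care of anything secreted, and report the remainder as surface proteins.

Washed cells held briefly in PBS may yield almost no detectable exported protein unless trypsin is present. Your subtraction can therefore leave soluble proteins, such as the flagellar regulator FlgM, on the surface list. Expect FlgM beside flagellin in the treated sample and little or none in the control, despite the overnight digest. Whether trypsin changes release or recovery is unresolved.

Before comparing the lists, label every hit as surface-anchored, secreted or cytoplasmic from independent knowledge. This matters most. Report secreted proteins found only with trypsin as showing protease-dependent recovery, and keep the anchored proteins as your surface candidates.

Next, assess lysis in each sample using ribosomal proteins and elongation factor Tu. If a secreted protein does not track these markers, leakage is an unlikely explanation, but its location remains unproven.

The evidence for this pattern is limited, and an empty control does not mean zero secretion. To check your own system, immunoblot pellets and supernatants, and spike intact protein into a control before cell removal to measure handling losses.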